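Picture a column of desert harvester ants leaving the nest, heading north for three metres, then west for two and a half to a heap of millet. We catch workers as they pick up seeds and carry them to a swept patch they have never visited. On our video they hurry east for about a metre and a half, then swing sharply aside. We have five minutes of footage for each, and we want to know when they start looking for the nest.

Measure the direction each ant takes after that swing, starting from where she turned. Then use a Rayleigh test to ask whether the ants agree. If they do, and the confidence interval around their mean includes south, that supports their following the next leg home. They can do this with no trail and no familiar landmarks, so calling the swing search would throw away part of the journey. Didn't they turn a metre short? Yes, but turning even halfway to the bend is unsurprising. Trust the bearing, and look for search where the headings scatter.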